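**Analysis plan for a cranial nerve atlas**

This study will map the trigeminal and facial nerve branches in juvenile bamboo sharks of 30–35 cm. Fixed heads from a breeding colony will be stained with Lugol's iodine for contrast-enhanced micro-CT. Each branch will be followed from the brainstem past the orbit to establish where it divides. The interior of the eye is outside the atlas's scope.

**Preparation.** Both lenses will be removed before staining. Leaving them risks artefacts along the nerve routes, because lenses concentrate iodine. The risk has been noticed in goldfish and bamboo sharks but not systematically measured. Through a small incision at the corneal margin, we will cut the suspensory ligament and lens muscle and extract each lens. Eye cups will remain as landmarks.

**Staining.** Each severed head will start on a 10-day schedule in 300 mL of aqueous 1% iodine and 2% potassium iodide (both w/v), stirred at room temperature and changed every two days. Because this schedule serves brain segmentation, nerve visibility in interim scans will set the endpoint.

**Exceptions.** Before any irreplaceable specimen is cut, a stained spare will be scanned intact and again directly after lens removal, with settings held constant. If the nerve routes look alike, that specimen will keep its lenses.

**Acceptance.** We will inspect orbital slices for streaks and distorted grey values, and record branch points only where the image is free of both.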